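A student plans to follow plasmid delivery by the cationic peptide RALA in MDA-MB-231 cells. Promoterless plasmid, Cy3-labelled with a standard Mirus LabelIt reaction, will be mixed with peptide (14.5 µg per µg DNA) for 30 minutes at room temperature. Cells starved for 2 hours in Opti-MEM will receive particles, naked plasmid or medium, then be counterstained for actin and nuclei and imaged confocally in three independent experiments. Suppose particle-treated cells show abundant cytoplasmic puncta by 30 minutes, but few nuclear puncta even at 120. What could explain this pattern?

I'll start with whether the label can be trusted on this material. LabelIt was designed for nucleic acids, including plasmids tracked during transfection. It relies on accessible bases for covalent attachment and on labelling being sparse enough to leave the DNA behaving as a polyanion. A purified plasmid labelled before complexing meets both conditions, with or without a promoter.

Could Cy3 nevertheless change how RALA packages it? Standard labelling adds roughly one dye per few tens of base pairs, so only a few percent of nucleotides at most are modified, and the phosphates remain. Meanwhile, 14.5 µg of peptide per µg of DNA gives roughly a tenfold excess of positive charge. To prevent condensation or reverse the particle charge, the dye would have to overcome that excess, which I find very unlikely.

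I also wonder whether puncta give a fair count of nuclear DNA. An endosome holding several condensed particles is bright, whereas a released plasmid is faint. I could therefore miss a small nuclear pool, although that would hardly overturn the finding that most visible cargo remains outside the nucleus.

That leaves the timing. Cationic particles bind cells and are endocytosed within minutes. RALA must then disrupt the endosomal membrane, helped by acidification, and only some cargo escapes. Released plasmid diffuses poorly and is too large to cross nuclear pores passively, so much of its entry depends on mitosis. With a cell cycle of a day or more, fewer than roughly a tenth of these cells will divide in two hours.

I would read the pattern as rapid uptake followed by slower, inefficient endosomal escape and nuclear entry, which is compatible with successful transfection later. To separate those barriers, I would add an endolysosomal marker and take z-stacks at about 6 and 24 hours. Persistent colocalisation would indicate trapping, while DNA outside both vesicles and nuclei would point to nuclear entry as the limit.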